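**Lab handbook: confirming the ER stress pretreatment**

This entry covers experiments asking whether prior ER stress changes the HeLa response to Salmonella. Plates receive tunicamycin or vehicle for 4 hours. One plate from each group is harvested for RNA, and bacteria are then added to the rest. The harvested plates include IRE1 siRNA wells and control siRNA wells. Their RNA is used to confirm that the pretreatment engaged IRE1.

Marking these samples "undetermined" because they belong to an infection experiment would discard a valid answer. Splicing can mislead in infected cells, which may lose the ligase RTCB while phosphorylated IRE1 continues signalling to JNK. These plates were harvested before any bacteria were added, so the ordinary assay applies.

1. Measure spliced and total XBP1 by RT-qPCR. Uninfected HeLa cells can rejoin the transcript, so the product reflects cutting by IRE1.
2. Divide spliced/total XBP1 after tunicamycin by the vehicle value. Using the ratio allows for changes in transcript abundance.
3. Compare the siRNA wells, because a response that shrinks after knockdown can be assigned to IRE1.
4. Accept the pretreatment if the IRE1-dependent rise exceeds replicate variation. This establishes RNase activity without a phosphorylation blot.
5. If nothing rises, check the drug stock and primers, since these cells should respond.

This approval covers the pretreatment only. Reports on splicing after infection are inconsistent, so compare it with IRE1 phosphorylation yourself before scoring the remaining plates.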